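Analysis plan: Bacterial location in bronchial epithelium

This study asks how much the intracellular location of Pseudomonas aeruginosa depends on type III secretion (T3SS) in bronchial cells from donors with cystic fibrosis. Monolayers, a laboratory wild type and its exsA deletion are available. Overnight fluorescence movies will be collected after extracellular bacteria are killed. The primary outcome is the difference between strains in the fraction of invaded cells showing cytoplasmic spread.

Label assignment. Wild type will carry a T3SS-promoter GFP reporter and receive no inducer. The deletion cannot activate this reporter and will carry arabinose-inducible GFP. A common inducible label is unsuitable as a default because induction can lower effector secretion and spread in wild type, while the deletion remains vacuolar either way. The primary outcome would tend to be biased toward zero.

Validation. Support for this concern is limited to one strain background and one construct, so a pilot will measure its size here. Wild-type spread will be scored under each label. Wild type will also be grown with and without the inducible plasmid, each with and without arabinose. Secretion will be triggered with 2 mM EGTA, and precipitated supernatant proteins will be compared on a gel, normalized to culture density. A common label will be acceptable only if secretion and spread are both preserved. Matching brightness, viable counts or host death will not qualify.

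Acquisition will proceed as follows.

1. Monolayers will be infected at a multiplicity of 10.
2. At 3 hours, the medium will be replaced with medium containing 200 µg/mL amikacin and propidium iodide.
3. At 3.5 to 3.75 hours, 10% L-arabinose will be diluted tenfold into the deletion's wells only.
4. Fields will be imaged hourly from 4 to 20 hours.

Calculation. For each strain and time, the number of invaded, propidium iodide-negative cells with cytoplasmic spread will be divided by the number of all invaded, propidium iodide-negative cells. The deletion's fraction will be subtracted from the wild-type fraction. Intensity will not be compared between promoters.

Interpretation. Wild-type estimates will apply to T3SS-expressing bacteria, since the reporter misses T3SS-off bacteria and undercounts the vacuolar population. Any statement about the whole population will rest on inside/outside antibody staining of parallel fixed wells.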